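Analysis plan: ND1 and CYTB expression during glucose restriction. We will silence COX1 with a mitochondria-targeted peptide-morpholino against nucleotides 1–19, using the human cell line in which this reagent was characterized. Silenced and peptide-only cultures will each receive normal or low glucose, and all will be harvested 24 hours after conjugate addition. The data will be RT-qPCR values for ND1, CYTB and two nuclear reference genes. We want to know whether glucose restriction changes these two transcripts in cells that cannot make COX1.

Standard relative quantification suits this design. The conjugate does rapidly deplete COX1 mRNA in this line, which would matter if COX1 were an endpoint or a reference. Other mitochondrial transcripts stay roughly level for about two days and dip slightly by the third. Both of our endpoints are untargeted and are collected after one day, so no adjustment for depletion is needed.

We will treat the RNA with DNase, include reactions without reverse transcriptase, and verify that the nuclear references are stable across media. Protein labeling in parallel wells will confirm silencing. For each sample, ΔCt is the transcript's Ct minus the mean reference Ct. Subtracting the matching normal-glucose ΔCt gives ΔΔCt, and fold change is 2^(−ΔΔCt).

No ribosome inhibitor arm is planned. The effects of those drugs on COX1 mRNA vary between laboratories, so adding one would require a pilot in our cultures.

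We will model ΔCt against glucose, conjugate and their interaction, with independent cultures as replicates, and report the glucose effects as ordinary changes in transcript abundance.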